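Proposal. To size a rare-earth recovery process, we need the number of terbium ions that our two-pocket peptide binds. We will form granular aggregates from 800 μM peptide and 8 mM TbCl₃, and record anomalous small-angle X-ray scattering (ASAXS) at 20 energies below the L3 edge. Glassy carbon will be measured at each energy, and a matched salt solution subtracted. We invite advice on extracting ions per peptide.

Review. Intensity calibration is the customary worry, but the glassy carbon standard takes care of it. I am more concerned that a signal from every atom of an element is to measure only those in one chemical state. Whatever else contributes then gets credited to that state, unless the blank reproduces it. Biochemists face this when they call a mildly washed tissue pellet "aggregated protein": for an actin-binding protein, most of that signal is probably normal protein attached to the cytoskeleton.

Your granules will form in excess salt and probably accumulate some. The blank, having no granules, cannot remove that share. Counting it as bound would overstate capacity, and you would specify too little peptide for the process.

Please avoid a homogeneous peptide–metal sphere, which assigns every ion to the peptide and can run roughly tenfold high, though the error for your peptide may differ. Give the spheres three components: peptide·Tbₓ, peptide-free TbCl₃ and water. Let each solute have its own density and volume fraction, fit the nonresonant, cross and resonant terms together, and report x alone. Since scattering cannot uniquely divide the metal, keep those parameters physically plausible and map chi-squared against x. Also budget for washed pellets, measuring terbium by ICP-OES and peptide by ultraviolet absorbance, and size the process on that ratio if x is poorly constrained.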